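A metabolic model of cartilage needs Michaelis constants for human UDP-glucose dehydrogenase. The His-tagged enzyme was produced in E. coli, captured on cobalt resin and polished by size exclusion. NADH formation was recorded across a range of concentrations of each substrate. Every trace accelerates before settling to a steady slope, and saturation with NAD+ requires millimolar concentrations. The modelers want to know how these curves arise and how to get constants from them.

The natural first move is to discard the curved portion and fit the steady slopes. That assumes the stock contains only enzyme. In fact, most subunits carry UDP-4-keto-xylose from E. coli, which remains bound through high salt, dialysis and size exclusion.

This ligand stabilizes the inactive hexamer. After mixing, substrates shift the population toward the active form, so the slope rises with time. Because the inhibitor is still in the cuvette, extra substrate is needed even at steady state. For simple competition, apparent Km = Km(1 + [I]/Ki), while Vmax is unchanged. This approximation explains why specific activity looks normal although the NAD+ Km can be too high by something like an order of magnitude. Since the inhibitor arrives with the enzyme, there is no uninhibited curve to fit. It has to be removed physically.

1. Bind the protein to cobalt resin. In 50 mM Na/K phosphate, pH 7.8, run successive washes to baseline with 300 mM NaCl plus 5 mM imidazole, then 1 M NaCl, then 10% glycerol.
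2. Release the ligand with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, allowing roughly 20 column volumes and stopping only after the 260 nm peak. Exclude glycerol, whose borate complex lowers the pH.
3. Elute using phosphate with 300 mM imidazole, and dialyze the imidazole away.
4. Scan a sample at about 7 mg/mL, boil for one minute, cool, centrifuge and scan the liquid. Only the released nucleotide should contribute there, so at 1 cm its molarity is A262 / 9,820. The lost absorbance belongs to protein, so subunit molarity is (original A280 − supernatant A280) / 50,600. Lengthen the wash until their ratio approaches zero.
5. Test the explanation at 340 nm with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The lag should vanish, then reappear after five minutes with 1 µM UDP-xylose.

Now repeat the saturation curves, using the Hill equation because NAD+ retains mild negative cooperativity.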